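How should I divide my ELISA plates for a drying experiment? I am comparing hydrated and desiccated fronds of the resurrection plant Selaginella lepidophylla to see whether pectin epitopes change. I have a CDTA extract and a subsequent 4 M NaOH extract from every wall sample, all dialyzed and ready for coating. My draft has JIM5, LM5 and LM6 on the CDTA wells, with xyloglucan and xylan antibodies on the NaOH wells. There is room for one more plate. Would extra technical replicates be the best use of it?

Use it for the pectin antibodies on your NaOH extracts, and give those wells priority over the CDTA ones. Your plant is a spikemoss, a group in which CDTA releases little homogalacturonan, galactan or arabinan signal and alkali releases much more. That happens during extraction, so it affects an ELISA just as it does a printed array. Extra CDTA replicates might only measure a small fraction more precisely.

Don't leave out JIM5 on the grounds that NaOH removes methyl esters. It can still bind homogalacturonan from a 4 M NaOH extract. Labs differ on how well, so run LM19 next to it for unesterified homogalacturonan.

Few spikemosses have been examined, so check yours in both hydration states. Coat dilution series of both extracts, subtract blanks, and take readings in the linear range at equal starting wall mass. For each antibody, the alkali share is NaOH absorbance / (CDTA absorbance + NaOH absorbance). Drop an extract only if it consistently contributes almost nothing. Also, a JIM5 change in the NaOH wells cannot tell you how esterification changed in the living frond.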